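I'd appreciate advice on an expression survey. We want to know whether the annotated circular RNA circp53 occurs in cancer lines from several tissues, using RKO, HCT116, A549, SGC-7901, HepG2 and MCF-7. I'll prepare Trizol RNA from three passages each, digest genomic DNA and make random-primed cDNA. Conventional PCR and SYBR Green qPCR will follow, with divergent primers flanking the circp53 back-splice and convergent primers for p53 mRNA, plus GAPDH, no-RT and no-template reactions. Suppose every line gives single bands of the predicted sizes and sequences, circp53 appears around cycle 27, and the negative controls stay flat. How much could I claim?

Let's draw the primers on linear TP53 RNA first. They point away from each other, so even abundant mRNA gives no exponential product. Mispriming wouldn't produce the predicted back-splice sequence, and the flat no-RT controls exclude contaminating DNA.

Could we get that junction from template switching during reverse transcription, or from trans-splicing? Both are possible, but they would have to recreate the exact annotated junction as a single product, at around cycle 27, in all six lines across passages. That is much less likely than the known circle being present. RNase R resistance alongside loss of linear p53 mRNA would confirm the topology directly.

We should also look at the tissue labels. SGC-7901 is a recognised HeLa-contaminated line, so we shouldn't count it as gastric evidence without authentication. That leaves the other five unaffected.

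We can therefore claim that circp53, identified by its sequenced back-splice junction, is expressed in all six cultures tested, including colorectal, lung, liver and breast cancer lines. Cycle 27 indicates ready detection, but doesn't give us copies per cell. We can't yet claim cancer specificity, altered expression relative to normal tissue, translation or function.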